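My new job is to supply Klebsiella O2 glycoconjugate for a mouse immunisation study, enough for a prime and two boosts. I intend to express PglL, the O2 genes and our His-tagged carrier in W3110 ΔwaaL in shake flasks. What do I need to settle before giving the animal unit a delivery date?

I need to know how much carrier actually gets sugar. Losing waaL suffices for some systems, but the remaining wbbH-wbbL genes suppress PglL glycosylation with O2. Removing them can turn about one-tenth conversion into about nine-tenths.

I'll run an unsaturated anti-His blot of induced lysate beside a no-PglL control, then divide the ladder above the bare carrier by total carrier signal. If most is modified, my host stays. If little is, I'll confirm O2 synthesis, knock out wbbH-wbbL, and compare conversion and yield per litre against the parent. The better strain will supply the doses.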